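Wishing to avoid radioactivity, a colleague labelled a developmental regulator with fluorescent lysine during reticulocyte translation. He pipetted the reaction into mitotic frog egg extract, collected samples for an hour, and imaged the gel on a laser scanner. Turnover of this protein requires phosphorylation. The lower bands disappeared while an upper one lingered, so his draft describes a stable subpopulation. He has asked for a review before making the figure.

The scan may be accurate, but the stable pool could partly be a product of the preparation. Reticulocyte kinases can phosphorylate a protein as it is made, whatever its label. If partial phosphorylation invites destruction and heavy phosphorylation prevents it, those molecules reach safety sooner in extract, and the degradable share looks too small. This rests on one muscle transcription factor, with protection unestablished in cells, so he should test it directly.

1. While translating, equilibrate desalting spin columns (about 6 kDa cutoff) in 20 mM Tris-HCl, pH 7.5.
2. Divide the reaction. Leave one part untreated, and give another alkaline phosphatase on agarose for 30 minutes at 37°C, using enough to collapse the protein to its fastest band. Soluble enzyme would carry over into the extract. Incubate a third part with plain beads.
3. Spin each through a column to remove any beads and free label.
4. Add 2 µL of each, with similar fluorescence and equal lysate content, to 18 µL of one extract at 25°C. Withdraw 2 µL samples from zero to 60 minutes, including interphase and proteasome-inhibited controls.
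5. Scan the inputs side by side, and verify the shifts with lambda phosphatase on immunoprecipitated protein.
6. Divide the summed fluorescence of all forms by its starting value, and compare plateaus as well as rates.

The treated versus untreated comparison matters most. Later arrival at the upper band and more complete loss after treatment would mean his draft overstates the stable pool. Matching curves would let him omit the treatment.

To check protection, he can build up the upper band in extract with 1 µM microcystin, then dilute tenfold into fresh extract with or without inhibitor. A reversibly protected form shifts down and disappears only without it. He should repeat across extracts, holding the lysate lot, calcium and EGTA constant.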